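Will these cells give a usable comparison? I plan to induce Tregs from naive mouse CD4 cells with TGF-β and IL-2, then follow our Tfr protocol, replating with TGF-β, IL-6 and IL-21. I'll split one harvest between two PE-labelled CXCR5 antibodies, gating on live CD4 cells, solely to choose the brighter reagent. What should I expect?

Best answer. Your second stage gains one marker by a treatment that can remove another, which matters whenever a conclusion depends on having both. IL-6 and IL-21 erode culture-induced FoxP3, so people who need double-positives use one TGF-β culture without them, leaving IL-2 unmanipulated.

Most of your CXCR5+ cells will indeed lack FoxP3. But you are only ranking CXCR5 antibodies, and both tubes will contain the same mixture of cells. Their FoxP3 status cannot change which reagent is brighter. Expect a CXCR5+ population suitable for the comparison, run the protocol as written, and choose the antibody that stains it more brightly above background.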